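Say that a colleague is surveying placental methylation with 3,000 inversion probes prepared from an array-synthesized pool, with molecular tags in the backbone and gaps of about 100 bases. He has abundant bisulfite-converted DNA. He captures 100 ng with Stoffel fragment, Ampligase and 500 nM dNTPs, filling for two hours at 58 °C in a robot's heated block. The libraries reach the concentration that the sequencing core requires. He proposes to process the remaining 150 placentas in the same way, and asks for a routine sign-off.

I would hold the sign-off until some captures have been sequenced. Meeting the core's threshold does not show that targets were copied, because circles with nothing in them also make library.

The array-made pool and the robot leave the underlying reaction the same. When Stoffel fragment and Ampligase close gaps of this size on converted DNA, 500 nM dNTPs can produce a lower insert fraction than 5–50 nM. His incubation needs changing as well. Filling for only two hours and capturing at 58 °C are each enough to take away more than half of the best insert fraction.

I recommend reprogramming the robot as follows.

1. Dispense 100 ng of converted DNA and the probes, at 25 pM each, in 16 µL of 0.85× Ampligase buffer.
2. Denature at 98 °C for 3 minutes, then at 85 °C for 30. Allow an hour of hybridization at 54 °C and a second hour at 50 °C.
3. Deliver preheated mix to a total of 25 µL, containing 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine.
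4. Keep the sealed plate at 50 °C for 16 hours.
5. Follow with 1.8× AMPure beads, exonucleases I and III, and PCR.

Labs do not agree on the benefit of low dNTP, so his first plate should carry one placental sample in duplicate wells at 5, 50 and 500 nM. He should sequence these, class reads with under five bases between the arms as empty, and subsample to a common depth. He can then compare insert fraction, target coverage and unique on-target molecules, counted from his tags.

Uniformly poor results would mean redesigning the probes, and a better insert fraction with no other gain would make size selection worth trying. Otherwise, he should process the remaining placentas at the winning low level, or at 500 nM if it proves just as good.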